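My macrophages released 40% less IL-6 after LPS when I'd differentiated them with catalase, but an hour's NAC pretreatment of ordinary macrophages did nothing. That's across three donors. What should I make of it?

My best bet is that catalase changed how the cells differentiated, while the acute LPS response depends little on oxidants. NAC scavenges peroxide poorly, though, so that negative is weak evidence.

The main rival is endotoxin in the catalase, which would make the cells LPS tolerant. Fewer cells per well could also explain it, so replate equal viable numbers before stimulating.

Next time, compare catalase throughout differentiation (washed out before LPS), heat-inactivated catalase, and catalase only during LPS, measuring IL-6 and TNF within each donor. Suppression only with active enzyme during differentiation supports a role for peroxide at that stage. In that case, check CellROX before assuming intracellular oxidants fell, since days of catalase can raise them in monocyte-derived dendritic cells, though macrophages may differ. If inactivated enzyme also suppresses, switch to a low-endotoxin preparation. Run an endotoxin assay on the stock either way, since heating can weaken LPS too.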